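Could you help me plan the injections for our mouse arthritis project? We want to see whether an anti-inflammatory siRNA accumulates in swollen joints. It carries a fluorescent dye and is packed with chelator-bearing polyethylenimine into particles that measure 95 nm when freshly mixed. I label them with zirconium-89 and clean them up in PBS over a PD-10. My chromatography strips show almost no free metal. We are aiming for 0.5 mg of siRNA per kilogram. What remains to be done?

Your cleanup may introduce a problem that the strips cannot detect. These particles can leave a PD-10 in PBS partly as micron-sized clumps, which could be trapped in the lungs before reaching any joint. Here is what I would do.

1. Pool about 1 mL where the dye and activity peaks overlap.
2. Put it through a sterile 0.22 µm PVDF filter. This is the essential step, and it should cost only around 20%.
3. Quantify the filtrate against fluorescence standards of your own particles, and count an aliquot.
4. Divide each mouse's dose by that concentration. A 20 g mouse needs 10 µg. Check the volume limit and available activity, since the stock may have been diluted about twentyfold.

Support for this comes from a single platform, so try it with nonradioactive zirconium first, tracking size and recovery at each stage. You want one final peak, polydispersity below about 0.3, and free siRNA on a gel only after heparin treatment. If labeling brings the main peak near 200 nm, reduce the chelator before attempting filtration.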